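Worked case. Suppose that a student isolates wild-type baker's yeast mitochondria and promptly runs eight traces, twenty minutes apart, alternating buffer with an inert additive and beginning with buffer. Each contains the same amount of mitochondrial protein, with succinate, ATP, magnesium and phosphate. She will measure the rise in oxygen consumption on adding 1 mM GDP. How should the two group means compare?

Unequal loading might separate the means, but protein is matched throughout. The weaker assumption is that the start of a sequence resembles the rest. Alternation spreads a slow trend fairly evenly between groups, whereas an abrupt change after one measurement leaves a single extreme value that cannot be shared.

Here that value goes to buffer. GDP can stimulate a fresh preparation about 2.3-fold in its first trace, then only about 1.25-fold for hours. With a baseline of 195 nmol O/min/mg, expect an increment near 245 once and near 50 thereafter. The four buffer traces would average about 99 and the additive traces 50, so an inert substance would seem to halve the response.

To obtain the equal means that she ought to see, the student should run an untreated GDP trace first and record it apart from both groups. Beginning 15–30 minutes later, she should repeat buffer traces until two successive increments, each measured from its own baseline, agree within her usual repeatability. Her eight traces can then follow in balanced order, with a final buffer trace to show whether the plateau lasted.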